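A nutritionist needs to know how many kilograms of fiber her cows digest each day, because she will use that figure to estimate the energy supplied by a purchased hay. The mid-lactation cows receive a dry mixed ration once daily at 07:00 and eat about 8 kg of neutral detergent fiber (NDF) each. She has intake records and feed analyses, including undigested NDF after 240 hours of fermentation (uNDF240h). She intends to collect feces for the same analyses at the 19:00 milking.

Add a collection at the next 07:00 delivery, and average it with the 19:00 result over three days. Alternatively, sample only at 15:00. The reason follows from a mass balance.

Let I and F be daily dry matter intake and fecal output. Let M and N be the dry matter fractions of uNDF240h and NDF, with d for diet and f for feces. The marker passes through undigested, so I × Md = F × Mf. Substituting for F gives:

NDF digested = I × Nd − F × Nf = I × [Nd − Md × (Nf / Mf)]

This balance describes a whole day's feces. A grab sample supplies Nf / Mf for one moment, and Mf cycles proportionally more than Nf. Mf tends to be lowest 0–4 hours after feeding and near its peak at 12 hours. Sampling only at 19:00 thus shrinks the subtracted term and inflates digested fiber. A bias of one to three digestibility points would add 80–240 g daily, overstating the hay's energy. The 24-hour sample roughly offsets that peak.

Evidence for these hours is thin, so check them against round-the-clock composites from several cows.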